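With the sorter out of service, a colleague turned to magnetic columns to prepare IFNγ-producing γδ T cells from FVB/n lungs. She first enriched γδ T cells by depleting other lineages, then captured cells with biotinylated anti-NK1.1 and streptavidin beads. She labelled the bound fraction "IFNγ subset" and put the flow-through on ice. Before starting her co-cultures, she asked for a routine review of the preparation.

The bound fraction is probably dominated by IL-17-biased cells. NK1.1 capture favours CD27⁺ IFNγ-biased cells in C57BL/6J, but the association flips in FVB/n, where it favours CD27⁻ cells, notably lung Vγ6⁺ cells. Beads inherit this problem just as a sorting gate does.

She should repeat the capture on fresh γδ-enriched cells using anti-CD27, with no NK1.1 step before or afterwards. As the reversal is not widely replicated, she should also stimulate samples of bound and unbound cells and compare their IFNγ and IL-17A staining before labelling the tubes.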